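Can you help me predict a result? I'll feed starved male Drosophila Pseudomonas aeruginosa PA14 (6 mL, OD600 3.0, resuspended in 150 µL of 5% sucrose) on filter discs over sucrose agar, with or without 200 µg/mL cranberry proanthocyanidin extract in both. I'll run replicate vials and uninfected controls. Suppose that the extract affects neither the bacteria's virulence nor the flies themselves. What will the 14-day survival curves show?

With virulence and the flies unaffected, I'm left asking whether both groups swallow the same live dose. Equal starting inocula would not guarantee that if the extract killed bacteria on the discs, and uninfected controls would not reveal it.

How large could that difference be? Concentrating 6 mL into 150 µL gives an OD600 equivalent of 120, or roughly ten billion cells, against just 30 µg of extract in the suspension. The agar supplies more, but only at the same modest concentration. Cranberry proanthocyanidins are weak antibacterials against Pseudomonas, and so much biomass should bind a good share. Shifting survival appreciably would probably require a sustained, severalfold loss of viable cells, which I think unlikely. Plating disc washes after a day or two would check it.

I also wonder whether astringency could reduce feeding. That would be an effect on the flies, which the supposition excludes, and starved males with no other food should feed readily anyway.

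I therefore expect the two infected curves to overlap within vial-to-vial variation, declining after the first few days to substantial mortality by day 14. Uninfected flies should mostly survive, with or without extract.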